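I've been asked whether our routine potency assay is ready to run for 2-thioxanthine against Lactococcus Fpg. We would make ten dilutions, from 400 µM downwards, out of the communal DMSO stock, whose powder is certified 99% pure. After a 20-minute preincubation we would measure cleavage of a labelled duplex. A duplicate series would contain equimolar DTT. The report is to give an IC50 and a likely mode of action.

The certificate describes the powder, but the enzyme will meet a solution that has been sitting around. If storage turns even a small share of a compound into something potent, that share can account for the entire effect. Diluting it still produces a convincing curve, and repeating the assay from the same tube only repeats the error.

For 2-thioxanthine the product is known. A disulfide forms in DMSO and inhibits Fpg at a few micromolar, while the pure thione does nothing at 400 µM. Our IC50 would thus reflect the condition of the communal tube. The DTT series might not alert us, since equimolar thiols can leave zinc-finger oxidation running at half speed or more. We could end up reporting non-covalent inhibition by an inactive molecule.

It isn't ready, then. First I want LC-MS on the stock, and a parallel series made from fresh, reduced compound without DMSO. Next I'll mix 5 µM Fpg with 100 µM PAR zinc indicator in EDTA-free buffer and read at 500 nm for an hour, including solvent-only and enzyme-free wells. I'll fit release rates without reductant, with equimolar DTT and with fivefold excess TCEP, and check whether zinc loss tracks activity loss under matched conditions.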